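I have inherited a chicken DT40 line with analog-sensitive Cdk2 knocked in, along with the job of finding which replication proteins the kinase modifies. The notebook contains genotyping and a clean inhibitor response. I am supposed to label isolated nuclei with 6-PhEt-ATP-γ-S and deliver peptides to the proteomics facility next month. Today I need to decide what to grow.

Most people would simply expand this line and label it. But all I know is that the enzyme can be inhibited. It could still transfer too little thiophosphate, and I would mistake a short list for a selective kinase.

Weak labeling might reflect scarce enzyme or sites that already carry phosphate. Pretreating with inhibitor might free those sites, but that idea is untested, so I will try more enzyme first.

I will introduce tagged analog-sensitive Cdk2 into the knock-in and immunoblot for the increase. Then I will immunoprecipitate it and probe for cyclins A and E, since unpartnered Cdk2 would do me little good.

I cannot assume the benefit carries over to chicken Cdk2. My pilot will be a thiophosphate ester blot of alkylated samples from both lines, alongside wild-type nuclei with analog and overexpressing nuclei with plain ATP. If the inherited line labels strongly and specifically and yields known substrates, I will stay with it. If I use the boosted line, I will check its hits against inhibitor phosphoproteomics at normal expression, because some could be artifacts.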